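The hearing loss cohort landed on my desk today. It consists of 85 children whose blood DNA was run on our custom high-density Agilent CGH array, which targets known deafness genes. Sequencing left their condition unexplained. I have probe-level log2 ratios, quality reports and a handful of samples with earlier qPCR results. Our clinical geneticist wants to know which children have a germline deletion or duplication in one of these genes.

My instinct is to choose a strict ADM-2 threshold, but the score rewards length as well as depth. Fifty slightly shifted probes can survive at 8 while a true three-probe deletion disappears, and I could sacrifice around half the real findings.

So I will stay at 6, with Fuzzy Zero off and both centralization and GC correction on. Two probes and an absolute mean log2 ratio over 0.3 will make a candidate. To stay on the list, it must have a third or more of its probes (two, if there are three) reaching +0.5 for duplications or −0.8 for deletions. Real single-copy changes usually manage this, and shallow artifacts rarely do.

I will then read all profiles, even where nothing was called, grade candidates against the surrounding signal, get a second opinion and confirm reportable findings by qPCR.

Support for these exact cutoffs is limited, so I will check them against our earlier qPCR results, especially the smallest variants. My report must say that this analysis does not address mosaicism.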